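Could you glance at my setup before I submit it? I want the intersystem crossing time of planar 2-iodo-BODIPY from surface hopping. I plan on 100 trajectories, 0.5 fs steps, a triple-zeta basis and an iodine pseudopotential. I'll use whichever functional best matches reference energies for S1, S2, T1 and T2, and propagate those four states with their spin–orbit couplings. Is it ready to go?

You've picked the states to test and propagate by energy alone. But a state's influence depends on its coupling divided by its gap, so a remote one can outweigh a close neighbour.

Your four are probably all ππ*, and almost uncoupled. Their strong partners are iodine lone-pair charge-transfer states, roughly 2 eV above S1. Omitting those will probably make crossing too slow. Simply adding them could overshoot, because your test may well favour B3LYP, which places them more than 1 eV too low.

So hold the submission until both the benchmark and the dynamics reach these states. Get about ten singlets and ten triplets from ADC(2), or more if the lone-pair and C–I σ* excitations haven't appeared. Require your functional to place both reasonably, even if S1 ends up 0.4 eV high. Try M06-2X and Tamm–Dancoff BHLYP first. Then tabulate the couplings, and propagate enough states to include the large ones.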